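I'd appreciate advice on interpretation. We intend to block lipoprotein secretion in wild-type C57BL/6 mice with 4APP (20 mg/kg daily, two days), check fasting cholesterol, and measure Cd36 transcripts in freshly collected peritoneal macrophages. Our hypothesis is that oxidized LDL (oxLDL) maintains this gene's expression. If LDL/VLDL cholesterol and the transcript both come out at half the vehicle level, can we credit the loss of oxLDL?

Your argument has an unmeasured middle step: a population shrinks, so its active members supposedly dwindle, so the response declines. But activity per member can climb while a population shrinks. Even a perfect match between the first and last measurements can't establish what happened between them.

For you, that middle step is oxLDL, and there is specific reason to doubt it. A two-day course in wild types can leave half as much LDL with almost double the oxidation per unit. The implied total is near the control value, though the evidence is sparse and the cause unresolved. You might therefore credit oxLDL for an effect of losing other lipoproteins, or of some separate drug action.

Cholesterol cannot support the claim, so measure oxidized phospholipids with the E06 antibody in equal volumes of plasma, stabilized immediately with EDTA and antioxidants. If oxLDL per mL hasn't dropped, you'll need to lower oxidation too, for instance using Nox2-deficient mice with their own vehicle controls. Once you have real depletion, add back oxidized or native LDL at equal apolipoprotein B concentrations, checking the native batch for background oxidation. If you're right, only the oxidized preparation should restore expression.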